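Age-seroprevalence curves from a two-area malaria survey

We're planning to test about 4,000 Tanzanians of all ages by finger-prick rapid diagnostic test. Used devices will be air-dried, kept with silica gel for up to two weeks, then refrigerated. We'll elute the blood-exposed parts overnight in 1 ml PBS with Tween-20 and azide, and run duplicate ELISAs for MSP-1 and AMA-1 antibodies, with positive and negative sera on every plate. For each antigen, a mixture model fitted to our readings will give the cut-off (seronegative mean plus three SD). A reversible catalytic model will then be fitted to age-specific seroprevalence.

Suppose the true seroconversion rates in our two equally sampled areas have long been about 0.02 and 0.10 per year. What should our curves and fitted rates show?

A used rapid test holds dried blood much as filter paper does, and IgG keeps well for weeks when desiccated. Roughly 5 µl of blood eluted into 1 ml gives about a 1:400 serum dilution. Even if devices released only half as much antibody as paper spots, the eluate would remain in the usual working range for these ELISAs. Both areas share that recovery, and the cut-off comes from the same eluates, so it largely moves with the readings. A few weak positives may be missed, but far too few to obscure a fivefold difference.

Your curves should therefore rise with age and separate clearly, with fitted seroconversion rates near 0.02 and 0.10 per year. The model gives prevalence at age a as λ/(λ+ρ) × [1 − exp(−(λ+ρ)a)], where λ is the seroconversion rate. Taking an illustrative reversion rate, ρ, of 0.01 per year gives these approximate values.

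| Age in years | Lower transmission | Higher transmission |
|---|---|---|
| 5 | 9% | 38% |
| 10 | 17% | 61% |
| 20 | 30% | 81% |
| 40 | 47% | 90% |

The higher curve climbs steeply through childhood and flattens in adulthood, while the lower keeps rising. Because transmission has been stable, one rate per area should fit without a change point. MSP-1 and AMA-1 may give somewhat different absolute estimates, but with about 2,000 people per area, both should show a roughly fivefold contrast with well-separated confidence intervals.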